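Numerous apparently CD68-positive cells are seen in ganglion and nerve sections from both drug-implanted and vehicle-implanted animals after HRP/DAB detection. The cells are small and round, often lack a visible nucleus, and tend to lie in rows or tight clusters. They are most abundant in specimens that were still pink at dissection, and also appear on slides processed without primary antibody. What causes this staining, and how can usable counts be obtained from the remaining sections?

These are almost certainly red blood cells. Haemoglobin has peroxidase-like activity and develops DAB without any antibody, which explains the staining on no-primary slides. The missing nuclei, rows within small vessels and association with pink, poorly perfused specimens all fit. An adjacent H&E section, or one exposed to DAB substrate alone, will confirm it quickly.

For the remaining sections, quench before applying any HRP reagent, using fresh 0.3% hydrogen peroxide in methanol for 20 to 30 minutes. Paraffin sections generally tolerate 3% aqueous peroxide for 10 minutes, but bubbling at that strength can lift frozen sections. Trial the treatment on spare sections from the bloodiest specimen, with a no-primary slide and a positive control such as spleen. If genuine CD68 staining weakens, use peroxide in PBS or quench after the primary incubation. If you already quench, replace the peroxide stock, as it deteriorates.

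Should staining persist, switch to alkaline phosphatase detection with a red chromogen and levamisole, which avoids the haemoglobin reaction. Immunofluorescence is another option, particularly for double labelling, but red cells autofluoresce, so put CD68 in the far-red channel and include DAPI.

Counterstain chromogenic slides with haematoxylin and count only nucleated cells with granular cytoplasmic staining outside vessel lumens. Work blind, sample equivalent regions, and report cells per square millimetre with one value per animal. Existing slides may be salvageable by manual counting under the same rules, although they should be analysed separately from the new run. Avoid simple DAB thresholding or subtracting no-primary counts, because blood content varies between sections.

For future collections, perfuse with heparinised saline until the outflow is clear and the liver pales before starting fixative.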